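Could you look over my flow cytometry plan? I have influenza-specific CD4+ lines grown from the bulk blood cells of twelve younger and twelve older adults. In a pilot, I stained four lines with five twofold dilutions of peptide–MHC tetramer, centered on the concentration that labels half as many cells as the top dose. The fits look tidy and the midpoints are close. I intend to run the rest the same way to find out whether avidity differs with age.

Extend the dilutions before you use the remaining cells. Each line contains many clones, and its staining midpoint is set by the majority. A small set of strong binders stands out only at concentrations too low to stain the others, which your narrow series may never reach.

1. Stain lines at matched expansion, and confirm similar specific-cell frequencies.
2. Continue in tenfold steps to roughly five logs below the midpoint, going further if pilot lines still stain.
3. Run a control tetramer at each concentration. Acquire enough events to detect a few percent of the maximal stained population.
4. Decide now that your main result is the lowest concentration staining at least twice as many cells as the control, for equal numbers acquired.
5. Compare these endpoints between ages by Mann–Whitney test, tying lines that never turn negative. Report midpoints second.

More specific cells or a cleaner control can also lower an endpoint. Compare control staining, and check that any low-dose tail survives dividing each curve by its maximum. Evidence for this readout is limited, so repeat several lines and see whether peptide titrations agree.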